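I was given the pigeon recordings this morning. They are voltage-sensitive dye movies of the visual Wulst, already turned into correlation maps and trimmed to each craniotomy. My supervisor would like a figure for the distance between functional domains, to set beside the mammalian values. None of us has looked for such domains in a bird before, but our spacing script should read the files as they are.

That script uses wavelets, so it will name a best wavelength whether or not pigeons have domains. It could simply fit the craniotomy outline, and similar surgeries would make the birds agree. I'll therefore fill each bird's outline with one constant value and run that through unchanged. If the script removes the mean, I'll need a smooth, nonperiodic falloff with matched noise instead. Then I'll test the paired differences between real and dummy wavelengths across birds. Unless they separate and I can see patches repeating, I'll tell my supervisor that we couldn't establish a spacing.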